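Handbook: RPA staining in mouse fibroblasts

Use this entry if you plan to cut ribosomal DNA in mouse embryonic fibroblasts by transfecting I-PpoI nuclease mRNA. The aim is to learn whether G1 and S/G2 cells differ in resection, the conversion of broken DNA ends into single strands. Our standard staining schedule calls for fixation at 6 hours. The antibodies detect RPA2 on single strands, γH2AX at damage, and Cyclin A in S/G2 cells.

1. Fix coverslips from one transfection at 0, 1, 2, 4 and 6 hours. In human U2OS and RPE-1 cells, this treatment gives mainly S/G2 resection for 2 hours, with G1 joining from about 4. Mouse cells may keep a different pace, but a similar shift would blur the comparison at 6 hours.
2. Include catalytically inactive I-PpoI, because each Cyclin A group needs its own background.
3. Score γH2AX and RPA2 in and around nucleoli, which house ribosomal DNA. Express RPA foci per damaged cell, so that poor delivery does not pass for poor resection.
4. Identify the first time with damage in both groups and RPA above background in at least one. If none qualifies, improve delivery, since there is nothing yet to compare.
5. Test early and late foci by depleting the resection factor CtIP, because RPA also binds single strands made in other ways.
6. Compare the early gap between groups with the 6-hour gap. Retain the standard schedule if it persists. If it shrinks, adopt the early time and record late G1 foci separately.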